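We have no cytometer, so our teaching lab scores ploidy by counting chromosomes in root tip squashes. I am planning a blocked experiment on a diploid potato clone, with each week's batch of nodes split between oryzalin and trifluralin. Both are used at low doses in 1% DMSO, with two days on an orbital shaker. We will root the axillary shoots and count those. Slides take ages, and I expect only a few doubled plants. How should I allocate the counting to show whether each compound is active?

Spend a third of your slides on plants that never meet either compound. Nodes shaken with solvent alone can give tetraploid and mixoploid shoots, even from the axillary buds of a diploid. Both of your arms share that handling, so a few doubled plants in each could mean that both compounds work or that neither does. A chromosome count confirms doubling but cannot identify its cause.

1. Count roots from untreated stock first, looking for existing mixtures of 24 and 48 chromosomes.
2. Split every weekly batch at random into three equal groups: oryzalin, trifluralin and 1% DMSO alone. Keep shaking, timing, subculturing and rooting the same.
3. Aim for at least 60 scored plants per group overall. Zero polyploids among n plants leaves a 95% upper limit of about 3/n, or 5% with 60. Demonstrating a small drug effect will take more.
4. Root one shoot per surviving node, code the slides, and examine the same number of roots and cells in all groups. Record tetraploids, mixoploids and octoploids separately. Do not save time by scoring the controls only as alive or dead.
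5. Express tetraploids per node started and per survivor. For each compound, subtract the DMSO yield and attach a confidence interval. Use Fisher's exact test for small counts, or its stratified counterpart to retain the weekly blocks.
6. Analyze mortality the same way, since shaken cultures can die unpredictably without any drug.
7. Follow up with several concentrations. Increasing yield supports activity, and a level yield far above the control can reflect saturation.

Drug-free doubling is thinly documented and may not occur in your clone, which is what the third group will check. If you cannot manage the slides, drop one compound and keep the control. Without it, a low yield lets you say only that doubled plants were recovered, with the cause undetermined.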